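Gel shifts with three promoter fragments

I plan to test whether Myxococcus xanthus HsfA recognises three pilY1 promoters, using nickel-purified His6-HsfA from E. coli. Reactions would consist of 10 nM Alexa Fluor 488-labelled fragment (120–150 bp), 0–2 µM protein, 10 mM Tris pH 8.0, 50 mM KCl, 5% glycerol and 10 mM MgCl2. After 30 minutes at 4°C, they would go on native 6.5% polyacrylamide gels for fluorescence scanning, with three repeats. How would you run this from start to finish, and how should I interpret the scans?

HsfA is an NtrC-like regulator, so you might wonder whether it needs phosphorylation. In this family, phosphorylation mainly controls oligomerisation and transcriptional activation, and DNA binding usually persists without it, so your titration should suffice. Nonspecific binding is plausible near 2 µM, but competition will distinguish it.

I would exchange the protein into binding buffer, spin out aggregates and prepare twofold dilutions from 2 µM to about 16 nM, plus zero. Mix with 10 nM purified probe in 20 µL and incubate for 30 minutes at 4°C in the dark. Include an unrelated labelled fragment and, at a partly shifting protein concentration, 100-fold excess unlabelled promoter or unrelated DNA. Pre-run the gel in cold 0.5× TBE, load without tracking dye, run at about 100 V for roughly an hour and scan at 488 nm. Plot the fraction shifted against protein concentration.

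Your plan should work. A dose-dependent shift, preferentially competed by promoter DNA, shows recognition, and its midpoint gives an apparent affinity. Multiple bands suggest several sites or oligomers, while signal stuck in wells or equal shifting of unrelated DNA does not establish recognition. An unshifted fragment means no detectable binding under these conditions.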